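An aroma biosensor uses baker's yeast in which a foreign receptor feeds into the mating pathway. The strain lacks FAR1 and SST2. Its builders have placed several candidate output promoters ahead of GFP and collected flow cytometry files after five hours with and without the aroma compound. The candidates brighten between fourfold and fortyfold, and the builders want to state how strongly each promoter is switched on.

Divide fluorescence by side scatter, and compare each candidate with constitutive promoters driving GFP at the same locus. The reason follows from how the signal arises.

Let F be fluorescence after subtracting that of identically treated reporter-free cells. Write F = P × G, where P is the promoter's specific contribution and G covers general influences on protein per cell. The treated-to-untreated ratio is then R = S × B, where S is the change in P and B is the change in G.

Reading R as induction assumes B = 1. Yet mating pathway activation can make B three or four in sensitized strains. Like true induction, this boost grows with dose and needs Ste12, and deleting FAR1 does not remove it.

Side scatter (SSC) reflects size and shape. If it tracks G, then N = F/SSC, on a linear scale, cancels G, leaving N(treated)/N(untreated) ≈ S. Test that assumption by checking that the constitutive controls give about one.

Because those controls have S ≈ 1, their raw ratio also measures B, providing the cross-check S ≈ R/B. If B were four, fortyfold would become tenfold, and fourfold would mean no detectable regulation. Confirm promising candidates by measuring mRNA.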